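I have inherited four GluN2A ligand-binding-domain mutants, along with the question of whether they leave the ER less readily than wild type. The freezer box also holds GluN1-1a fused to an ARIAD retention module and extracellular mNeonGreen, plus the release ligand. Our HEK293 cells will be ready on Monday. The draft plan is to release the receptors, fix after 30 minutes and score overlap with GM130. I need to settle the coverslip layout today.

Would even wild type score in that assay? Overlap needs cargo to collect in the Golgi, and GluN1/GluN2A can reach the surface within an hour without detectably collecting there, unlike GluN1/GluN3A. I could get five matching values and wrongly clear every mutant. I will measure surface delivery at 60 minutes.

I'll transfect tagged GluN1-1a and untagged GluN2A at 1:2, then add 1 µM ligand about 24 hours later, keeping untreated coverslips for each variant. After the hour come seven minutes in 4% paraformaldehyde, anti-mNeonGreen and a far-red secondary without detergent, and refixation.

My score will be whole-cell, background-subtracted surface stain divided by native mNeonGreen, normalized to released wild type. I want at least 50 cells per condition across independent transfections, and I'll analyze log values by variant and ligand. Untreated cells and released GluN1-1a alone should be blank.

Labs disagree about the missing Golgi signal, so I'll pilot both readouts on wild type, with GluN3A at 0 and 30 minutes to prove I can detect a Golgi rise.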